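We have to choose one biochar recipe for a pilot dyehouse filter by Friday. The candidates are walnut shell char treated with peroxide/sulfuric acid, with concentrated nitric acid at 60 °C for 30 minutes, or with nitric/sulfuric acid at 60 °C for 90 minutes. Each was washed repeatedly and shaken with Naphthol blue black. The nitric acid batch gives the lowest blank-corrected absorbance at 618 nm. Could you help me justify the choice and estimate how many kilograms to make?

Your leading candidate needs a spectral check before it can support a production order. Both nitric recipes can leave char that leaches even after repeated washes. The leached material apparently binds dye in solution, displacing its peak some 35 nm to longer wavelengths. Absorbance at 618 nm then drops for dye that could still pass through your filter. Subtracting a char blank removes only the leachate's own absorbance.

First, shake each candidate without dye at the test dose, pH and contact time, and centrifuge. Next, scan these extracts, the dye supernatants and dye alone. Subtract each extract from its supernatant and require the control's peak position and shape, within replicate error. Little is known across feedstocks, so test all three.

Rank only candidates that pass. For a first mass estimate, divide the dye load by validated uptake per kilogram at a relevant concentration, then confirm it in a small column. Any candidate with a shifted band gets no removal percentage, rank or mass estimate until a separately validated method, such as extracting dye from the solid, supplies its uptake.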